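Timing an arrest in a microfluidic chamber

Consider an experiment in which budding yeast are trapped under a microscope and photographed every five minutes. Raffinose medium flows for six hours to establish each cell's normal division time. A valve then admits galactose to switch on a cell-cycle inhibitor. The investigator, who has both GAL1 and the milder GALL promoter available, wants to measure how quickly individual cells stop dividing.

The baseline is meaningful only if the inhibitor is absent while raffinose flows. Choosing the milder promoter works against this aim. GALL reaches only about a fiftieth of GAL1's induced output, but has greater basal activity in raffinose, probably because its truncation splits the pair of Gal4 sites required for full inhibition by Gal80. Cells could be slowed before the valve turns. Single-copy GAL1 is the better starting point.

Confirm this in the chamber itself. Load strains with one verified copy of each promoter driving the same stable fluorescent protein, together with reporter-free cells, and image them at steady state in raffinose. Subtract autofluorescence and divide by the similarly corrected signal of fully induced GAL1, keeping exposure constant. Glucose perfusion would conceal the difference through Mig1 repression. The destabilized reporters favored for movies would also conceal it, so reserve them for checking response speed.

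Finally, run the inhibitor strain in a chamber that never receives galactose, and count cells already arrested at the switching time and at the last frame.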